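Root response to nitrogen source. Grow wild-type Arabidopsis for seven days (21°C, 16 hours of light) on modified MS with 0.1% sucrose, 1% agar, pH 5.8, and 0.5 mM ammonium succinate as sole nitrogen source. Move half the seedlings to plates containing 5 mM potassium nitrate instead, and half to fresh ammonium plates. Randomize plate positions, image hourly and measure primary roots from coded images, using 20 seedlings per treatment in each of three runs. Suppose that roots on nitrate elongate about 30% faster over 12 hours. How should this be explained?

The ammonium seedlings are also moved to fresh plates, which matters because lifting a seedling can briefly slow its root. Both groups share that handling, along with the same sucrose, agar and starting pH.

Could the unfamiliar medium add a stress of its own? Potassium nitrate at 5 mM contributes roughly 10 milliosmoles per litre, or about 0.025 MPa. This is a very small osmotic step, and both ions are at ordinary nutritional levels, well below those in full MS. Salt or osmotic shock would also tend to slow elongation, whereas these roots grow faster. General stress is therefore not a credible explanation for a 30% gain across three randomized, coded runs.

Explain the result as a rapid growth response to the nitrogen supply: primary roots elongate faster on 5 mM nitrate than on continued ammonium. This fits relief of ammonium's restraint on root growth together with stimulation by nitrate. Measuring meristem size and mature cell length would be the next step in finding how the extra growth arises.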